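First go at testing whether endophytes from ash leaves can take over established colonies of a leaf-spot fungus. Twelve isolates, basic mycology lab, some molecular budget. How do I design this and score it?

I'd use a precolonised plate assay, which tests takeover directly. Grow the pathogen on half-strength PDA at about 20 to 22 °C until it covers the plate, then lay a strip of endophyte culture at one edge. If the pathogen is slow, use smaller dishes.

- Use five plates per isolate, randomise their positions, and repeat the experiment with fresh cultures.
- Include pathogen with a sterile agar strip, each endophyte alone, and a known mycoparasite such as Clonostachys rosea if available.
- Photograph weekly with a ruler for four weeks, recording advance in millimetres.
- At the end, transfer full-depth 5 mm plugs, taken every centimetre, to fresh agar. Sample towards the strip to limit spore carryover. Include isolates with no visible advance, since Trichoderma can invade beneath a colony's surface and your endophytes might too.
- Score each plug as endophyte, pathogen, both or neither. Compare the proportion yielding each fungus, treating the plate as the replicate.

Recovering both suggests overgrowth, while losing the pathogen suggests replacement. Fast endophytes can mask survivors, so confirm on a medium favouring the pathogen if you can.

Spend the molecular budget on ITS identification first, which also flags potential pathogens, including ash dieback. Save qPCR for the best two or three, remembering that it also detects dead mycelium. Equal advance can hide different amounts of growth, so harvest the whole colony down to the agar, minus the strip, and estimate total endophyte copies with specific primers for a single-copy gene. If nothing invades, try ordinary dual cultures for inhibition, and test any winners on infected leaves.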